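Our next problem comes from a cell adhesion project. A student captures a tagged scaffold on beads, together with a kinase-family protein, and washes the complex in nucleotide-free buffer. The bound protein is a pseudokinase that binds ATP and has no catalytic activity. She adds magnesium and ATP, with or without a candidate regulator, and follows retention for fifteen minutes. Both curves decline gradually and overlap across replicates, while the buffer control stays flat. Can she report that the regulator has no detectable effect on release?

Yes, she can. You might hesitate, because washed beads sometimes hide regulation. That happens when a kinase has transferred a phosphate and stalled with ADP in its pocket. Washing strips the ADP, added ATP skips the slow exchange, and a regulator of that exchange looks unnecessary. For such a complex, you would load ADP and magnesium first.

But look at her protein. It has no catalytic activity, so it never made ADP, and there was no post-catalytic state for the washes to erase. She has no reason to add a loading step.

She should analyze the data she has. She divides retained pseudokinase by bead-bound scaffold, normalizes to time zero, and fits F(t) = P + (1 − P)exp(−kt). Then she compares the rate constant k and the resistant fraction P between conditions, with their uncertainties. Because the decline is gradual, her sampling could have revealed a substantial acceleration.

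Her report should say that ATP promotes dissociation and that the candidate has no detectable effect at the concentration and conditions tested.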